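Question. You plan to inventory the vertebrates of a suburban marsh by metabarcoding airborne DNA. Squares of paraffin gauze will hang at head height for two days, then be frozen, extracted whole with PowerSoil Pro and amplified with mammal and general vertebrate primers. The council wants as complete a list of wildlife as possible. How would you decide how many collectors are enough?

Model answer. Any estimate of effort depends on what each sample yields, and here a surface suited to catching particles also goes into the extraction tube. Whenever a collector is processed with its catch, its own ingredients can hinder the analysis, so catching more need not mean detecting more.

Paraffin probably interferes with extraction or PCR, although that is unconfirmed. It gives short species lists, especially with bead-beating kits such as PowerSoil Pro. An accumulation curve from this plan would describe a weak workflow, and we would buy extra replicates while still understating the marsh's wildlife.

I would therefore settle the collector and kit first. Dry sterile cotton gauze with DNeasy Blood & Tissue can give about twice the taxa of paraffin at its best, though evidence is limited and collector size and mounting may contribute. Both must change, since cotton loses most of its lead with other kits. Adhesive plate seals are no alternative, because they give off-target bands.

I would hang more than twelve 7.5 cm cotton squares, lyse each whole for one hour without beads, and add collectors while the curve of wild taxa still climbs.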